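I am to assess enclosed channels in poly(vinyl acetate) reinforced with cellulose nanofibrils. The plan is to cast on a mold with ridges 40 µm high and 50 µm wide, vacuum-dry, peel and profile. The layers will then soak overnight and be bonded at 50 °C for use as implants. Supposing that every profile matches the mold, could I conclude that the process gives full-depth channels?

I would be measuring at one stage and making a claim about a later one. A structure can look perfect while nothing is being asked of it, and still fail under demand, so such readings tend to flatter. Algae stored in darkness can give a healthy resting fluorescence ratio although they sustain no measurable electron transport in the light.

My resting measurement is the dry profile, and the demand comes when the film is wet, warm and joined to its cover. Matching profiles would establish good molding only. If I called them channel depths, I would probably promise too much flow.

I know that the nanocrystal version of this material copies its mold well, yet retains only about 25–50% of the depth once soaked and bonded. Pressing the dried film on its mold preserves the shape, possibly by densifying it. Nanofibrils may behave differently, so this is a suspicion.

I will peel some films directly, press others at 90 °C for an hour before demolding, seal both sets and compare cross-sections. If the problem carries over, the unpressed set should lose more depth. I will keep the 50 µm width, since even pressed nanocrystal channels collapse in vivo at 100 µm, and test flow after implantation.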